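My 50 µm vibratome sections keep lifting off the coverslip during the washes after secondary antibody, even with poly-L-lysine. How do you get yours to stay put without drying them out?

The most reliable fix is to stain them free-floating and mount them last. Poly-L-lysine grips thick, wet sections poorly, and detergent washes work underneath the edges.

Use a 24-well plate with about 300 to 500 µL of antibody per well, rocking gently. After the secondary, wash three or four times for 10 to 15 minutes, finishing in detergent-free PBS. Float each section onto the coverslip with a soft brush, wick away the liquid, and add mountant once the surface loses its shine but the tissue is still moist. A thin spacer prevents crushing.

If they must stay attached during staining, use chrome alum gelatin coating on well-cleaned glass. Trim off any embedding agarose, which tends to pull the tissue loose, and let the drained sections settle for 20 to 30 minutes in a humid box. Exchange washes by pipette from the edge, without shaking.

For imaging in liquid buffer, hold the section down with a slice anchor, or lay a little 2% low-melting agarose, cooled to about 37 °C, over it. Keep agarose from running underneath, where it adds imaging depth.

Sections that have already lifted are usually fine, so finish washing them in a well and remount them.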